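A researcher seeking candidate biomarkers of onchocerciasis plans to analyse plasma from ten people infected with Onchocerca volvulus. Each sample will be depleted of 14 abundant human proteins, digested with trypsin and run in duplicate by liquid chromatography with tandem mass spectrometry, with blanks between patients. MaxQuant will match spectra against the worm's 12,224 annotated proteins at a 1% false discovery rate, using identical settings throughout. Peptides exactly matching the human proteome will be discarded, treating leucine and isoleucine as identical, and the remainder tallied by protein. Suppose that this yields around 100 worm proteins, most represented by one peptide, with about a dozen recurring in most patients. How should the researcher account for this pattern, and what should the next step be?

Consider what actually enters your instrument. Even depleted plasma is overwhelmingly human, and any worm protein will be scarce. Handling adds keratins, trypsin contributes its own fragments, and the depletion column may shed antibody material. Digestion and storage also deamidate and oxidise peptides, while any alkylating reagent adds side products.

Your search offers all those spectra only worm sequences. Some will fit a similar worm peptide well: a deamidated human asparagine, for example, has exactly the mass of aspartate. Removing exact human matches misses these, along with human variants, immunoglobulin variable regions and reagent peptides. The 1% threshold won't protect you, because decoys model random matches and underestimate errors from near-homologues. With thousands of human peptides and few genuine targets, such errors could account for most of your list.

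Recurrence offers little reassurance, since every patient has much the same plasma proteins and receives the same reagents, so the same mistakes repeat. Blanks address carry-over but contain no plasma to reveal this.

I would read the hundred mostly single-peptide proteins, including the recurring dozen, as probably largely misassigned, although a few could be real. Your next step is to search the existing files against a combined human, worm and contaminant database, allowing common modifications and assessing error among worm hits separately. Expect the list to shrink sharply. Then process uninfected plasma identically, ideally from the same region, and confirm infection-specific survivors against isotope-labelled synthetic peptides by co-elution and fragmentation before treating them as candidates.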